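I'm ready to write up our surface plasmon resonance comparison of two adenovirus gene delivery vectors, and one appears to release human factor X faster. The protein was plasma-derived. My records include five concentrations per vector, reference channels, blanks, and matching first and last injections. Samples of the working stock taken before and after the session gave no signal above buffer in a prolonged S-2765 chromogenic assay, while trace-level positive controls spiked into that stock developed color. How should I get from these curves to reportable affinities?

You can fit the data you have. With plasma factor X, I would normally worry about contaminating factor Xa, which has been reported to upset binding measurements on particular adenovirus types. It could make two vectors look different even when both receive the same stock. The usual precaution is a 30-minute incubation on ice with 125 µM GGACK, an irreversible inhibitor, and then dialysis.

However, S-2765 is a substrate for Xa. Your stock was negative at both ends of the session, and the spiked controls show that traces would have been detected. There is no reason to treat it and repeat the run.

Remove the reference signal and then the blank from every curve. For each vector, fit a single 1:1 model across the concentration series, and divide koff by kon to get KD. Inspect the residuals, and leave out constants if the model systematically misses the data. If the fits hold and mass transport is not limiting, report the faster release as a property of that vector with human factor X.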